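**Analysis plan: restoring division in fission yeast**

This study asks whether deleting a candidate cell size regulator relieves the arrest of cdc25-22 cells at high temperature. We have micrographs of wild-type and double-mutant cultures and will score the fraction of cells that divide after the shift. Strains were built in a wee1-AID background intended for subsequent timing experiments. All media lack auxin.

**Design.** We will treat wee1-AID as a third mutation. Wee1 opposes Cdc25, so a shortage that is tolerated in otherwise normal cells could release the mutant from arrest. A common background cannot cancel an effect that depends on genotype. Wild type, both singles and the double will therefore be scored with and without the tag, beginning with tagged cdc25-22 and the untagged double.

**Abundance.** An antibody against Wee1 itself will be used to compare uninduced, stage-matched tagged and untagged cells. Degrons can lower abundance about tenfold without auxin or TIR1, although that figure rests on one other protein and may not apply here.

**Estimate.** Within each background, the deletion's effect equals the dividing fraction of the double minus that of cdc25-22. Independent cultures will supply confidence intervals.

**Decisions.** Rescue in untagged cells will be assigned to the deletion, rescue in the tagged single to the tag, and rescue requiring both to their combination. Any dosage explanation will be tested by restoring normal Wee1 expression. If levels and phenotypes match across backgrounds, ordinary interpretation will apply.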